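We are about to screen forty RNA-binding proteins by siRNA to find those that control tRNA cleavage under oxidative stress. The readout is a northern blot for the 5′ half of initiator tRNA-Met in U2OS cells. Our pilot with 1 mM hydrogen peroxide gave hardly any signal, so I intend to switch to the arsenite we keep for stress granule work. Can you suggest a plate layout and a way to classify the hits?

Build the screen around 100 µM menadione, applied for 2 hours. The antioxidant N-acetylcysteine (NAC) eliminates the resulting halves but leaves arsenite's intact, so arsenite hits might have little to do with oxidation.

Your pilot was probably weak because peroxide disables the RTCB ligase, which is thought to repair nicked tRNA, without freeing RNases from their inhibitor RNH1. Arsenite frees them but spares RTCB. Menadione does both, giving you a strong band to screen against.

Findings differ between labs, so first run one plate containing vehicle, menadione, 5 mM NAC, and both compounds together. Proceed if NAC removes the induced band. Check a non-thiol antioxidant too, because NAC may simply consume menadione.

Then give every siRNA paired vehicle and menadione wells, with non-targeting controls on each plate.

For knockdowns that reduce halves, reprobe for precursor tRNA-Tyr fragments, which collect when RTCB stalls. If those persist while halves vanish, suspect that the RNases remain inhibited. If they disappear and modest halves remain, suspect that RTCB has stayed active.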